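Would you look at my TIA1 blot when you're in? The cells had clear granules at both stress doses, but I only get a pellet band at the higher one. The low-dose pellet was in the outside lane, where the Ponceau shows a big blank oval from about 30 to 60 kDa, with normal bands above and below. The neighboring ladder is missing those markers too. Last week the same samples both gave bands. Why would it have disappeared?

From your description, it's almost certainly an air bubble between the gel and membrane during transfer. TIA1 runs at about 40 to 43 kDa, right inside that blank oval. The missing ladder markers are the giveaway, because nothing wrong with your sample could remove bands from the next lane. That lane therefore tells you nothing about TIA1 at the low dose, and there's no reason to doubt last week's result.

Rerun the same samples with both doses and the unstressed control in the middle lanes. Stripping or reprobing won't help, since the protein never reached the membrane. Wet the membrane fully (methanol first if it's PVDF), assemble the sandwich with plenty of buffer, and roll it out after laying down the membrane and again after the top filter paper, going right to the edges. If the cassette feels loose, replace the flattened sponges.

Check the Ponceau before blocking, so you catch any gap before spending antibody on it. Should a blank turn up in the same place again, look for a damaged pad or a patch of membrane that isn't wetting. If the low-dose sample is running short, practice the transfer with ladder and spare lysate first.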